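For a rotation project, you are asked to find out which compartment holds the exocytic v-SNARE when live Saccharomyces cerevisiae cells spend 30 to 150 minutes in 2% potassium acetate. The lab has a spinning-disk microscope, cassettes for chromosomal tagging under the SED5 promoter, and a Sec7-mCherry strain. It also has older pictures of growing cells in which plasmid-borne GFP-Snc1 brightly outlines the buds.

**1. Which v-SNARE should you tag, and how?**

Tag Snc2 with one N-terminal GFP at its own locus, under the SED5 promoter. The bright buds in the old pictures largely reflect overexpression. At low expression, Snc1 is already faint in growth and becomes diffuse in nearly all starved cells, even with tandem GFP. Used alone, it would suggest that there is almost no compartment to find. Snc2 stays bright on enlarged puncta, for unknown reasons. Build a matching Snc1 strain if possible, but do not interpret its haze as inactivity.

**2. How should you identify the puncta?**

Mark the trans-Golgi network (TGN) with the integral membrane protein Drs2, fused at its C-terminus to three mCherry copies. This reserves GFP for Snc2, whose mCherry fusion is dim. N-terminally tagged Tlg2 is an alternative for the early TGN. Starvation lowers Golgi PI4P and releases some peripheral proteins, so Sec7 would need validation. Snc2 and Drs2 each overlap with Tlg2, but you must confirm that they overlap with each other.

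**3. What should you record and measure?**

Begin with growing cells. Snc2 should lie mainly on internal structures and large-bud necks, and each cell should have about four to six TGN puncta. Then image at both 30 and 150 minutes of starvation. Expect one to three larger Drs2 foci, becoming fewer with time, and a small but increasing minority of cells with none.

Score the fraction of cells with foci in each channel before calculating overlap. As a rough guide, the Pearson correlation of Tlg2 with either protein rises from about 0.3 to 0.7 on starvation. Collect whole-cell stacks about every ten seconds, since Tlg2 arrives and leaves before Drs2, and Snc2 makes brief contacts with other structures.

These expectations rest on limited observations in one background and medium, and the promoter only approximates native expression. Compare both paralogs if you change conditions.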